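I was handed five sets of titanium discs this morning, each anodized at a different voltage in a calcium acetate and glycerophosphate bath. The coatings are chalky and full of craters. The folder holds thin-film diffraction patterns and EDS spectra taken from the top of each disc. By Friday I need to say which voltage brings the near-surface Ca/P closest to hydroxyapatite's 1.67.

These spectra come from a beam striking rough ground and blending whatever layers it reaches. That can put Ca/P up to about 0.5 above a cross-section's value, unevenly between coatings, so I could pick the wrong voltage. I need polished sections, each with at least three line scans from metal to resin. For each scan I'll divide mean calcium by mean phosphorus, in atomic percent, over the outermost 2 µm, leaving out voids, resin and inner titania. Absolute accuracy is unproven, so I'll check my ranking against the diffraction patterns.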